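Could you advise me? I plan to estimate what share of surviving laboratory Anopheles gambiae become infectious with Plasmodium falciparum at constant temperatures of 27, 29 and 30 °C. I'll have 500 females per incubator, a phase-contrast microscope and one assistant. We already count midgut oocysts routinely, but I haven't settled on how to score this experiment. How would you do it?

Your routine count shows that something is present, whereas your question is whether it finishes its work. With steps still to go, presence overstates success. In gene editing, a separately driven reporter can mark many cells that lack the repaired protein. Oocysts could similarly flatter your hottest groups, where sporozoites may never reach the glands.

Heat keeps acting after establishment in this pairing. Conversion from oocyst-positive to gland-positive is almost complete at moderate temperatures, but crashes above 28 °C, to around 14% at 30 °C. Count oocysts in each group, then check 10–60 mosquitoes daily for gland sporozoites, favouring larger samples in the heat. Continue until prevalence plateaus, so that you can tell delay from failure. Report that plateau, and divide it by oocyst prevalence to get a separate conversion probability for each temperature.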